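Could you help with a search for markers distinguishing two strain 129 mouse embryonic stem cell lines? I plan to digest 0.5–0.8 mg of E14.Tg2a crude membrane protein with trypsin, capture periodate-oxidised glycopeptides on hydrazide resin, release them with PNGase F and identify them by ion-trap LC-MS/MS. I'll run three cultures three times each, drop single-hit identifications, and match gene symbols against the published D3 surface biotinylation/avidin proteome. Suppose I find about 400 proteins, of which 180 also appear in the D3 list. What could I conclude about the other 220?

Your two lists differ in method as well as cell line, so their omissions won't cancel. Hydrazide capture needs an N-glycosylated tryptic peptide of detectable size, whereas surface biotinylation typically needs accessible lysines on intact cells. A protein equally abundant in both lines can easily satisfy only one requirement. Crude membranes also contain ER, Golgi and lysosomal glycoproteins, which surface labelling is designed to exclude.

To explain all 220, these differences, together with incomplete sampling and different culture conditions, would have to keep 55% of your proteins off the D3 list. That is quite plausible even for a single line analysed by two methods in two laboratories, and much likelier than two strain 129 ES lines differing so widely. Your repeats strengthen your own identifications, but cannot reveal what the D3 experiment missed.

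You could conclude only that the 220 were detected in your E14.Tg2a glycoprotein preparation and not reported in that D3 dataset. Most are probably present in D3 too. To find markers, grow both lines side by side, compare them quantitatively with one workflow, and confirm candidates by flow cytometry on intact cells.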